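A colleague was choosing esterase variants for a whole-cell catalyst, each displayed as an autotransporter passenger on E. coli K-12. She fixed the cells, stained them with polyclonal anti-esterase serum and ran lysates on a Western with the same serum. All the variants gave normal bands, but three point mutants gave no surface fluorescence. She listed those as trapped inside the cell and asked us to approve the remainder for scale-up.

The shortlist may exclude good catalysts. One substitution can abolish polyclonal staining of an exported, working passenger, apparently by changing its fold and hiding the few accessible epitopes. The Western stays normal because it detects denatured protein. Evidence for this is limited and its frequency is unknown, so she should relabel the three "not detected by this antibody" and test them.

She should treat intact, unfixed cells at 10^9 per mL with 20 µg/mL proteinase K at 37°C, long enough to remove wild-type passenger while sparing a protease-sensitive periplasmic protein. After stopping digestion, she can blot treated and untreated cells with her existing serum. Loss of the band shows exposure. For confirmation, she should insert triple FLAG away from the substitutions, check that expression is unchanged, and stain beside tagged wild-type, untagged and export-defective controls.

Exposed variants belong back among the candidates. She should reject one for failed export only if it resists digestion until permeabilized, shows no surface tag and releases no passenger. Conflicting results should remain unresolved.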